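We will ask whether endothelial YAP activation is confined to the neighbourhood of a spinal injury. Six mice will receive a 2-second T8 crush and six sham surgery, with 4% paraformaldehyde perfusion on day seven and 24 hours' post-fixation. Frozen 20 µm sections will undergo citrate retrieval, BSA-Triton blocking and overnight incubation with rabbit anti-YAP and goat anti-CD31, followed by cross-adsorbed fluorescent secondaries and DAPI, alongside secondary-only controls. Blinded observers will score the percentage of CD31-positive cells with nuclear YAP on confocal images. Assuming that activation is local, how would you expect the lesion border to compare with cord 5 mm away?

Seven days after a crush, the lesion border contains sprouting and remodelling vessels exposed to altered matrix, inflammation and disturbed flow. These conditions favour nuclear YAP. In a mouse, 5 mm is several segments away and well beyond the main lesion, so it is a reasonable distant comparison despite some degeneration in the long tracts.

CD31 is also present on platelets and some leukocytes, which raises the possibility of counting the wrong cells. To create the difference, these cells would have to form a substantial share of the scored population and carry nuclear YAP. Platelets have no nuclei, perfusion removes most circulating cells, and infiltrating macrophages generally stain much more weakly than the bright, elongated vessel walls. Restricting scoring to vascular profiles should leave little contamination.

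A related risk is assigning nuclei from adjacent reactive astrocytes or pericytes to endothelium, since these can also contain YAP and crowd the border. This could matter in a projection through 20 µm of tissue. Confocal optical sections, however, allow each nucleus to be placed within its CD31 outline, so residual errors should affect the size of the difference more than its direction. An endothelial nuclear marker such as ERG could resolve ambiguous profiles.

The lesion border should show a clearly higher percentage of CD31-positive cells with nuclear YAP than cord 5 mm away. The distant cord should resemble the corresponding level in sham mice, with a low but nonzero baseline and mostly weak or cytoplasmic staining. A border increase within each injured mouse, together with distant values near sham, would support local activation at day seven.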